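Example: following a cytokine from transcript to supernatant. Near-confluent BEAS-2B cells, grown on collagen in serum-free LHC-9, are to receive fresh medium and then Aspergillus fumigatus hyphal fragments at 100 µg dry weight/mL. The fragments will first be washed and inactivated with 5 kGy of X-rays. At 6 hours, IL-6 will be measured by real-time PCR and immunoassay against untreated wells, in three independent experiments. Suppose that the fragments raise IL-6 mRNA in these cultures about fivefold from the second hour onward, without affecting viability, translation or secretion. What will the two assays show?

We have two different readouts here. PCR reports the transcript present at six hours, while the immunoassay reports recognisable IL-6 accumulated since the medium change. If the fragments did nothing, both would match untreated wells.

Could serum-free medium blunt the response? Serum supplies opsonins and other recognition aids, but these cells are adapted to LHC-9, and our fivefold induction already occurs in it.

Could the protein disappear after secretion? Aspergillus makes proteases, 5 kGy will not reliably inactivate enzymes, and we have no serum inhibitors. However, washing removes most secreted enzyme, and inactivated fragments should replenish little. To erase the difference, residual proteolysis or adsorption would have to remove roughly three quarters of the IL-6 within a few hours, while the cells keep supplying it. Some loss is possible, but that much seems unlikely with washed material. Incubating an IL-6 spike with fragments in cell-free medium would check this if the protein came out unexpectedly low.

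We should therefore see about fivefold more IL-6 mRNA and a clear increase in supernatant IL-6. The protein rise will probably be smaller, roughly three- to fourfold, because the collection includes the early period before induction and secretion caught up.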